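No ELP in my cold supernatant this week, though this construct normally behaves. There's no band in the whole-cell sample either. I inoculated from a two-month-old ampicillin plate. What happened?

The old plate is the likeliest culprit, and your culture was probably taken over by cells that had lost the plasmid or stopped expressing from it. Ampicillin decays in stored plates, and beta-lactamase quickly destroys it in liquid culture, so nonproducers can grow to a perfectly normal density. With no band in whole cells, the failure came before purification.

Retransform verified plasmid into your expression strain and use a colony from a fresh plate, ideally with 100 µg/ml carbenicillin. For a lac-controlled system, add 0.5% glucose to the plate and starter to limit leaky expression. Keep the starter short, then pellet it and resuspend in fresh medium before inoculating, so that you carry over less beta-lactamase.

The next possibility is failed induction, from a bad or omitted IPTG stock, a changed medium if you rely on leaky expression, or a plate that actually holds the cloning strain. Less likely, the repetitive gene has suffered a deletion, which a digest releasing the insert will reveal. ELPs can also stain poorly with Coomassie, but that only matters if yours isn't normally visible in whole cells.

To sort these out, grow 5 ml cultures from the old plate and a fresh transformant, induce with fresh IPTG, and run them beside some previously purified ELP. If only the fresh transformant expresses, it was the plate. If both do, suspect last week's inducer or medium. If neither does, check the strain and go back to a sequenced plasmid stock. Should you still have live cells from the failed culture, plate equal dilutions with and without ampicillin, since far fewer colonies on ampicillin confirms plasmid loss.

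This batch isn't worth purifying further. Once you have a good clone, freeze a glycerol stock from an uninduced, mid-log culture and streak from that each time, using plates within a week or so. It also pays to run a whole-cell gel while the harvested pellet waits in the freezer.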